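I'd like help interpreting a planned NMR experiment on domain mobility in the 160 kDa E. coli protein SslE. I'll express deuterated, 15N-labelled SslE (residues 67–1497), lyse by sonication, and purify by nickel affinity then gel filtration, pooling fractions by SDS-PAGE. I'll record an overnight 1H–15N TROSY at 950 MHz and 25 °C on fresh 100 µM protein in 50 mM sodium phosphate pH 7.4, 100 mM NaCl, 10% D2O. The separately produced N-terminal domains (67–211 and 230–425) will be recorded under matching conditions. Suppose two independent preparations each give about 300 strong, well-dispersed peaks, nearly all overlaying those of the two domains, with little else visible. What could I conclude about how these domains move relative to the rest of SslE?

Let's start by counting. The two domains contain 145 and 196 residues, so after allowing for prolines and overlap, 300 peaks is about their full complement. A rigid 160 kDa particle should have a tumbling time of roughly 80–100 ns at 25 °C, giving broad, weak peaks at 100 µM even with TROSY. The free domains would take roughly 10–15 ns, and flexibly tethered ones would fall in between.

Could we be seeing domains that have been clipped off? At about 16 and 22 kDa, or 40 kDa together, they should separate well from intact SslE during gel filtration. They would therefore have to be released afterwards, from fresh, purified protein, in about a day. A few percent cleavage gives us only a few micromolar fragment, which would yield weak signals. Strong, nearly complete spectra would probably need tens of micromolar, with both domains released in both preparations. That is unlikely, and it would be obvious on a gel of the sample after acquisition.

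We should also ask whether the core is silent because its amides still carry deuterium from expression. Buried sites can take weeks or longer to exchange, so some probably do. However, exposed amides exchange in seconds or less at pH 7.4, against a purification lasting many hours. The remaining 1,070 or so residues should therefore contain hundreds of protonated amides. If everything tumbled together, many of these would be as visible as those of the N-terminal domains, yet we see almost none.

We can conclude that both domains keep essentially their isolated folds and reorient substantially independently of the rest of SslE, as expected for domains on flexible linkers. The matching shifts also argue against extensive, stable contacts with the core. The spectrum doesn't give us the amplitude or rate of motion, or exclude transient contacts, and we would need 15N relaxation measurements to quantify the tumbling.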